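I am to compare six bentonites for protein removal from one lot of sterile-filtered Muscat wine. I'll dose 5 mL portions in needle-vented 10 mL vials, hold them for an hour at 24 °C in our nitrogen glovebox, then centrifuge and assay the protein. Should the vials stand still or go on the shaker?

Differences in starting protein would be the common worry, but every portion comes from the same lot. Agitating a small vented sample gives me more pause, since it speeds gas uptake along with mixing. Yeast fermentations in these very vials can become less repeatable when shaken, and their acetic acid shifts, probably because of oxygen. Labs report mixed results, so if I were fermenting I would test a static 5 mL against a shaken one first.

That effect needs living cells and, presumably, oxygen for them to take up. Filtered wine under nitrogen offers neither. Standing still would merely let the clay settle away from the protein that it should bind. I'll use the shaker as usual, at one speed that keeps all six bentonites suspended.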